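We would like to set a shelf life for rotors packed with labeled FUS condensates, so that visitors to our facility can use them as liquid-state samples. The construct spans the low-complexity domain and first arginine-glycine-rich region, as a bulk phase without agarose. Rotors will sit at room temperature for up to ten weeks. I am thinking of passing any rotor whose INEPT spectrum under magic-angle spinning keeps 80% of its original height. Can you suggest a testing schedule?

Add cross-polarization (CP) and track it independently, because your rule could pass a rotor containing substantial solid. This construct forms solid within hours of packing and spinning, yet its INEPT signal gains strength over the following weeks. In bulk the gain is smaller than in agarose, and there is hardly any early dip to warn you. Other groups' results are mixed, so establish the pattern on a pilot rotor.

1. Freeze a starting aliquot.
2. Acquire both spectra repeatedly from packing to 48 hours, then on days 37 and 73, at 278 K and 17 kHz.
3. Keep settings identical, include an intensity reference and weigh the rotor each time.
4. Fit a curve to each set of areas, as sharpening inflates heights. Leave initial CP free, allow it about 10% between sessions, and determine INEPT repeatability yourself.
5. If INEPT climbs beyond that repeatability, finish by running the rotor contents beside the aliquot on a peptide-resolving gel. Clean supernatant from a parallel tube cannot exclude cleavage in the rotor. If fragments appear, repeat with protease inhibitors and sterile technique.

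Decide how much CP signal your visitors can tolerate, and expire the rotors when they reach it.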